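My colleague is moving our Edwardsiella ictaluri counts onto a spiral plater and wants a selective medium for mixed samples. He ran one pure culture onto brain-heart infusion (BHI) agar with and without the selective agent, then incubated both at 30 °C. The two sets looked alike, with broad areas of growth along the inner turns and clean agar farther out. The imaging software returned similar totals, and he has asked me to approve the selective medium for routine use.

Growth stops where the spiral spreads the cells thinly, with no stretch of separate colonies in between. A countable spiral should thin gradually into single colonies. E. ictaluri can instead grow as patches on ordinary BHI agar, probably because packed cells jointly remove peroxide that stops lone cells. Both of his media may share that failure, so their agreement does not establish good recovery. I would withhold approval and repeat the run.

He should cool autoclaved BHI agar to 45–50 °C and add fresh, filter-sterilized bovine liver catalase to 100 U/mL, preparing it both with and without the selective agent. He should plate the same suspension on each, incubate at 30 °C, and count separate colonies, checking at 48 hours that the numbers have settled. Recovery is the CFU/mL on selective catalase agar divided by the CFU/mL on nonselective catalase agar.

The remedy rests on experience with a single strain, and the mechanism is untested, so he should run a plain plate alongside. Unless that gives equal, well-separated counts, all our counting plates should contain the enzyme.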